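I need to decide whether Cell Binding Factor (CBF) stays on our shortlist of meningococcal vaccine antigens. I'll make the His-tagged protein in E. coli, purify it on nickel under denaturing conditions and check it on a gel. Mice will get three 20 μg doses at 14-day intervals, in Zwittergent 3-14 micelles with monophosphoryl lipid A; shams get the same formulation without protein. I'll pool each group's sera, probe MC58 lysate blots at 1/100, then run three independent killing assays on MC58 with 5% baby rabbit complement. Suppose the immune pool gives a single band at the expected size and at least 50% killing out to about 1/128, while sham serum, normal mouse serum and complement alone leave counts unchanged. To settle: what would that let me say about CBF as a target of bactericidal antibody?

That result would let you say that recombinant CBF raises antibodies in mice that kill MC58 with rabbit complement, at a pooled titre of about 128. It would be good evidence that CBF is a bactericidal target, and it should stay on the shortlist.

The controls tie the killing to immunisation with the protein. Sham serum accounts for the detergent and adjuvant, normal serum for pre-existing antibody, and complement alone for direct toxicity. Because the antigen comes from E. coli, it carries no meningococcal porins or lipooligosaccharide that could raise bactericidal antibodies of their own.

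Could the antibodies be killing through a different meningococcal protein that shares an epitope with CBF? That protein would have to bind enough antibody to trigger lysis at 1/128, yet be invisible or run exactly with CBF on a blot probed at 1/100, almost the same dilution. A blot can miss conformational epitopes, but an antigen purified in denatured form should raise plenty of antibodies to linear ones, and those pick out just one band of the right size. Cross-reaction is too unlikely here to alter your decision.

Killing also implies that some CBF is accessible to antibody on intact, encapsulated cells and binds enough of it to activate complement. Report the titre as applying to pooled mouse serum, MC58 and rabbit complement, and take CBF forward to the usual next stage of testing diverse strains with human complement.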